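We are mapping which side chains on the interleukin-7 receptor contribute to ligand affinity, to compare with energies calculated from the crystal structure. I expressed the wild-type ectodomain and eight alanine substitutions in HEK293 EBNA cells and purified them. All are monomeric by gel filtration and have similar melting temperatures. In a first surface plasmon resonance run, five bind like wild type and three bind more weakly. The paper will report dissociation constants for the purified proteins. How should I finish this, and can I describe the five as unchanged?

Yes, if replicates bear it out, and your current preparations are the right material. The expression host becomes a concern when someone declares a receptor variant functionally normal from its behaviour in production cells. Those cells can hide a defect that appears in other cell types, possibly by folding the protein better. You are reporting the affinity of purified proteins, and the cells simply supplied them, so there is no reason to add another host.

1. Measure each protein's concentration carefully, using the monomer fraction. Recalculate the extinction coefficient wherever you replaced a tryptophan or tyrosine, because concentration errors pass straight into the affinity.

2. Immobilise interleukin-7 at low density to limit mass transport effects, and prepare a matching reference surface without it.

3. Inject a dilution series of each ectodomain, aiming to span about a tenth to ten times its dissociation constant. Include buffer blanks and a repeated concentration.

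4. Run wild type at the start and end of each session to confirm that the surface remains active.

5. Subtract the reference and blank traces. Fit the equilibrium responses to R = Rmax × C/(KD + C), where C is the ectodomain concentration. If injections do not reach a plateau, lengthen them or use a kinetic model and inspect its residuals. Give a lower bound on KD for any mutant too weak to approach saturation.

6. Repeat in about three independent runs, and report each KD with its uncertainty.

7. Calculate ΔΔG = RT ln(KD of mutant/KD of wild type), with R here the gas constant and T in kelvin, and compare these values with your calculated energies.

Use the spread of the wild-type repeats to judge the smallest change you can resolve. Substitutions within that range can be described as having no detectable effect on ectodomain affinity.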